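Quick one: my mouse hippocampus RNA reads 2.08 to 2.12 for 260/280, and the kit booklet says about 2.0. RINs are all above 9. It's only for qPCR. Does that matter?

No, that's good RNA, so go ahead with the qPCR. The booklet's 2.0 is a rule of thumb, and pure RNA routinely reads around 2.1, particularly in a slightly alkaline buffer such as TE. Protein or phenol contamination tends to push the ratio down, and RINs above 9 show that your samples are intact. There's no reason to clean up or re-extract.

Neither number rules out genomic DNA, so use DNase if your prep didn't include it, choose primers that span an exon junction where possible, and run a no-RT control. Put the same amount of RNA into every reverse transcription (500 ng in 20 µl suits most kits), then dilute the cDNA 1:5 to 1:10 for the plate.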